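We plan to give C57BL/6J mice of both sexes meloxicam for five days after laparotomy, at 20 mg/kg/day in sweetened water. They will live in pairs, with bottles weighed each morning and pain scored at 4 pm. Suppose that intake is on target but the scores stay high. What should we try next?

Your dosing schedule is set by the animals' thirst. Whenever supply comes in bouts and removal is quick, a correct total can conceal long spells with almost nothing present.

Mice drink mainly in darkness, and their meloxicam half-life is about 2.3 hours, so six hours without drinking leaves 16%. By 4 pm, plasma will usually be below the estimated therapeutic range. That could explain high scores, although the link to pain is unproven, and you might wrongly decide that the solution is too weak.

Please don't strengthen it. Five days at your present dose can already inflame the gut and cause serious illness, particularly in females. Since meeting the intake target won't give continuous cover, change the drug or route before you start. Ask your veterinarian about carprofen, which is better supported in water, and cover surgery and early recovery separately. Then confirm that it controls laparotomy pain, keeping your afternoon assessment.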